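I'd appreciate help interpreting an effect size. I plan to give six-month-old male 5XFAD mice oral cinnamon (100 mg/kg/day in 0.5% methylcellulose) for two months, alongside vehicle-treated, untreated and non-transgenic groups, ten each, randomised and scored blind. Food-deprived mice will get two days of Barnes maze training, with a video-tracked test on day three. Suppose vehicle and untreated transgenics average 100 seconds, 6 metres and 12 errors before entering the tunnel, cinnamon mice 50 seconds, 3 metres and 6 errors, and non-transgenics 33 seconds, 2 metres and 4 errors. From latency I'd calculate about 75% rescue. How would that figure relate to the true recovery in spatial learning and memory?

I start with what the Barnes maze assumes. It was developed for rats that move readily, want to escape and can see distant cues. Mice can dawdle or hesitate at the tunnel, and cinnamon might alter activity or hunger, shortening latency without improving memory. To explain this result, though, that effect would need to be large. Your groups all travel at about 6 cm per second, and the rescue is the same by latency (50/67), distance (3/4) and errors (6/8). The treated mice take shorter routes with fewer mistakes, so speed is not the explanation, and a change in hesitation alone would be unlikely to scale all three so evenly.

Then I consider vision, since 5XFAD mice on the mixed B6/SJL background can inherit the Pde6b rd1 retinal degeneration allele. That is worth checking in the colony records or by genotyping. However, it segregates independently of the transgene, and randomisation would have to produce a substantial imbalance to mimic this benefit. The matching vehicle and untreated groups give no hint of that, and the concern disappears on a congenic C57BL/6J background.

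Mice also tend to search neighbouring holes in sequence, which can improve performance without a spatial map. On a typical 20-hole maze, an uninformed serial search averages roughly nine or ten errors. Six and four are better than that, suggesting knowledge of the location, provided odour cues are removed. Your tracks can confirm this, particularly if the maze has fewer holes.

I would therefore take 75% as a reasonable estimate of how much of the deficit in spatial maze performance was recovered, with no evident reason for substantial inflation or underestimation. I would report it alongside distance and errors. It describes learning and retention together on this task, since latency is not a linear scale of memory itself.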